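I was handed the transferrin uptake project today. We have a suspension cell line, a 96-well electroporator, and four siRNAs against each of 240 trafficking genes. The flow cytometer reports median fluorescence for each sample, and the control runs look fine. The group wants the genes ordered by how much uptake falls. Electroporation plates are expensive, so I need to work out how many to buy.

Each fluorescence value will reflect the intended knockdown, the sequence's off-target effects, and noise. Repeating only reduces the noise. Since I just need a ranking, one four-siRNA pool may serve as well as four separate electroporations averaged. I'll mix equal parts at our normal single-siRNA total dose, run two independent replicates, and rank the mean plate-normalized scores. That takes 480 wells instead of 1,920, leaving money for new sequences against the leaders. Findings on pooling vary, so I'll first check both formats on a subset against another supplier's reagents.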